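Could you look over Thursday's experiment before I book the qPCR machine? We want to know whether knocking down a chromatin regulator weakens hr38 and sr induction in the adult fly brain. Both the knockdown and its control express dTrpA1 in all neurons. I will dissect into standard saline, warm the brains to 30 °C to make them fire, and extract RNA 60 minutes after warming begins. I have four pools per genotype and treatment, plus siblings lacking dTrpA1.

Your one-hour collection is appropriate. I would move it to about 90 minutes for brains bathed in high KCl, since that response develops slowly and is still weak at an hour. You are firing neurons through dTrpA1, however, and thermogenetic induction is evident by 60 minutes in dissected brains.

On Thursday, keep the tissue near 21 °C until stimulation. Warm half the pools of each genotype and leave the others cool for the same period. Treat the siblings without dTrpA1 identically, since warming can change transcription by itself. Take freshly dissected samples too, to reveal any effect of sitting in saline. Lyse each incubated pool as soon as its hour ends.

Use hr38 as the primary readout, normalized to a reference gene that is stable at both temperatures. For each genotype, subtract the warmed ΔCt from the cool ΔCt to obtain log2 induction. Then test whether that difference is smaller in the knockdown, allowing for replicate variation and any response to heat alone. Go ahead and book the machine.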